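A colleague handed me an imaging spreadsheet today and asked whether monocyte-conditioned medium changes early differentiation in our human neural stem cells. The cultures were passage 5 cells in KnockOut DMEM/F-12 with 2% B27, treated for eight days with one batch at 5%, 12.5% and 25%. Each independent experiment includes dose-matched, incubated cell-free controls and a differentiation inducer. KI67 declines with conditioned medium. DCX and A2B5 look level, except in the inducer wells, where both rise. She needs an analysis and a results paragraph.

Before I interpret falling KI67 beside level lineage markers, I want to know whether these cultures could have differentiated. That pattern can mislead when the recipient cells sit in Neurobasal/B27, which can hide the DCX and A2B5 responses while leaving the proliferation response visible. It can also mislead after twenty or so passages, when the glial response may be lost. In either case I would ask for a repeat with cells below passage 10 in KnockOut DMEM/F-12 with B27.

She already used that medium, and her cells were at passage 5. The inducer also moved both markers. Neither cause applies, so I will analyse the spreadsheet in the ordinary way.

First, I will calculate the percentage positive for each marker in each well, pooling the fields from that well so that I do not count images as replicates.

Second, I will plot each dose against its own cell-free control, keeping the experiments distinguishable so that I can see their variability.

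Third, I will fit percent positive ~ conditioning × dose + (1 | experiment) for each marker and inspect the residuals. With one base, one passage and one batch, there are no medium, passage or donor terms to estimate. The inducer wells get a separate comparison with their controls.

Fourth, I will report the treated-minus-control differences with confidence intervals. Narrow intervals around zero would argue against a worthwhile increase, whereas wide ones would mean that the estimate is imprecise.

If the fit agrees with the plots, I will write that this batch reduced proliferation without detectably increasing early neuronal or glial markers over eight days. I will name the line, medium and passage as usual, and make no claim about other conditions or mature cell fates. I do not need new cultures to write that paragraph.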